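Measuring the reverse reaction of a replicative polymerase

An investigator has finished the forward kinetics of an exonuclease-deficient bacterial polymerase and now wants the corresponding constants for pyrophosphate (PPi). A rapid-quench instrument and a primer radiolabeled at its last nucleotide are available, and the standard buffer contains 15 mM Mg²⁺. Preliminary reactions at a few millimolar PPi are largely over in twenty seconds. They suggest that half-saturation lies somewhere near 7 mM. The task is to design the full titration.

The design depends on when PPi first meets magnesium. If they are premixed, PPi beyond roughly 5 mM precipitates, yet stopping at that concentration leaves the plateau undefined. The solid takes around 30 seconds to form, however, and a faster reaction can be measured during the delay.

First, load one syringe with enzyme, DNA and PPi in magnesium-free buffer. Establish that PPi does not bind this enzyme in the absence of metal, since prebinding would change the starting state.

Second, load the other with Mg²⁺ and the unlabeled form of the dNTP being released, at about 20 µM after mixing. This keeps label from returning and the primer from shortening further.

Third, predict rates from k = kmax[PPi]/(Kd,app + [PPi]) and choose concentrations up to about twice Kd,app, here 14 mM.

Fourth, time the onset of turbidity at the highest concentration in the actual buffer and at the working temperature. Several half-lives, each 0.693/k, must fit before it. A reaction slower than precipitation cannot be measured this way.

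Fifth, quench within that interval, quantify labeled dNTP, and fit single exponentials. Traces that stall late point to precipitation.

Sixth, fit the hyperbola to the rates as observed. It is tempting to scale them by calculated catalytic metal occupancy as PPi approaches total Mg²⁺. When chemistry is much faster than nucleotide release, though, it can slow moderately with little effect, and the adjustment introduces a large error. If early rates do sag at high PPi, repeat with more Mg²⁺ to test for depletion.

Report the constants as apparent. Free Mg²⁺ is uncontrolled, and intrinsic values require a global fit of forward and reverse data that includes translocation. Experience with this design rests on T7 polymerase under one set of conditions, so retest it if PPi exceeds total Mg²⁺ or chemistry limits the rate.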